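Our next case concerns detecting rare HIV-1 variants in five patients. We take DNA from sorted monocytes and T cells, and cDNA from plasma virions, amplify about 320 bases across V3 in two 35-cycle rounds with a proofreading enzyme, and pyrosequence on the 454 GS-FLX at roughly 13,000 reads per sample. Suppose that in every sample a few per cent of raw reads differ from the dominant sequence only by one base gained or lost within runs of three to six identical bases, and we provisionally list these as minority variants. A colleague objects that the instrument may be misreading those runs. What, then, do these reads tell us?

In pyrosequencing, one kind of nucleotide flows over the templates at a time, and incorporation produces light. A run of identical bases is filled in a single flow, so its length must be inferred from the brightness of one flash. Two bases give twice the signal of one, but six give only a fifth more than five, and noise grows with length. The characteristic error is therefore one base gained or lost within a run.

That is exactly what we see, and the amount fits too. Our A-rich amplicon contains many such runs. If roughly fifteen were each misread just 0.2% of the time, about 3% of reads would be affected, or some 400 per sample. Depth will not remove an error that recurs at the same sites, and a proofreading enzyme cannot correct mistakes made by the instrument. Biology points the same way, since a single-base change in length shifts the envelope reading frame. Defective proviruses exist, but they would hardly give the same pattern in both cell types and plasma from all five patients.

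Our colleague is right: these reads mainly measure sequencing error, and we should take them off the variant list. We should correct or discard them using flow-signal denoising and codon-aware alignment, then process a cloned V3 template identically to set error thresholds for the remaining candidates. Any real frameshift among them would need confirmation by a different sequencing chemistry.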